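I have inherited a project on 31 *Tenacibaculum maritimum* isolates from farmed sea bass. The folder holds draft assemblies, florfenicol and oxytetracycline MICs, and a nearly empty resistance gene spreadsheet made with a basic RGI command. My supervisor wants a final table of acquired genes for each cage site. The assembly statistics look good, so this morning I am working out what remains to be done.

I should rerun all 31 with `rgi main --include_loose` before trusting any blank cell. A blank only tells me that nothing cleared CARD's bitscore bar. For floR, that bar can sit above a full-length protein with 99% identity, and good assembly statistics would give me no warning.

I expect plenty of junk, so I will sift protein homolog hits from every category, starting at 80% identity or better and 80–120% of reference length, with most of the reference aligned. Those numbers are not validated. I will look for a gap in the sorted identities and read the alignments for in-between hits and scores just short of `Pass_Bitscore`.

Then I will run ResFinder on everything, inexact matches included. Intact genes backed by both go in the table, and direct alignment decides the rest. GC content and adjacent mobility genes will help me judge acquisition.

Unexplained high MICs will send me to the annotation and accessory genes for a separate candidate list. Remaining blanks become "not detected", with versions and thresholds underneath.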